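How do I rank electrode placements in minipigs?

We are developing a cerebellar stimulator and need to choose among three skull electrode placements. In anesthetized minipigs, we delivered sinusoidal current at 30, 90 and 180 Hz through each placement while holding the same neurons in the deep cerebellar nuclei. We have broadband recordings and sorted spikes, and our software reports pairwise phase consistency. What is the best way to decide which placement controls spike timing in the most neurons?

Measure locking on both the original and the doubled spike phases, and let the stronger result decide whether a neuron responds. Nuclear neurons pool input from many Purkinje cells, which can face opposite ways and be excited on alternate half-cycles. A placement that recruits both groups evenly could produce two sharp, opposite peaks with a pairwise phase consistency near zero.

Your software will handle doubling if you supply 2θ modulo 2π. For a simple threshold, take the N phases and ask whether max(|mean(exp(iθ))|, |mean(exp(2iθ))|) exceeds the conservative cutoff 4.2/√N. Do this for every neuron, placement and frequency, viewing each histogram, because shapes can switch. A responder is bimodal only if the doubled score wins. Rank placements by responder fraction, allow for the nine conditions, and confirm that other cutoffs preserve the order.

So close to the electrodes, artifacts can imitate this pattern. Remove a moving cycle-averaged template, since a notch leaves harmonics, and inspect spike shapes around the cycle. The evidence comes from rat thalamus, so only your recordings can show how common paired peaks are here.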